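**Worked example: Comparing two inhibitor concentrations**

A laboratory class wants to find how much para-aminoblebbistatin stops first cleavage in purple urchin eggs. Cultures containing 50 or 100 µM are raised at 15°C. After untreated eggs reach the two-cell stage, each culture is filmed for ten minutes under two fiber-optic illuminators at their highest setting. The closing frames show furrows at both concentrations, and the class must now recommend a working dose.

A quick reading would declare both doses too low and call for more drug, when 100 µM may have been holding until filming began. The label "photostable" does not make para-aminoblebbistatin safe under these lamps. Between five and seven minutes of intense white light can free embryos from arrest in the original drug solution. Constriction follows quickly and can split the cell in two. The closing frames therefore cannot establish potency.

A valid comparison depends above all on darkness.

First, make each dilution by adding stock to calcium-free seawater during rapid vortexing. Introduce embryos about 60 minutes before they are due to cleave, and shut the cultures in an unlit incubator. Keep solvent-treated siblings in their own dish to show when division occurs.

Next, score each dose from 200–300 µL portions, examined briefly under weak transmitted light and never returned. Any permanent preparations should be fixed from the unlit cultures with the room lights low. Distinguish furrowing from finished division. At 50 µM, expect substantial furrows even though most embryos fail to divide. At 100 µM, expect only elongation, flattening or slight indentation about 20–30 minutes behind control cleavage, and later two nuclei.

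Finally, test the filming conditions. At around 140–160 minutes after fertilization, provided controls have divided, photograph a little of the 100 µM culture. Expose it to full lamp power for 5–7 minutes and score it again beside a covered portion held equally cool. If only the exposed portion constricts, the recommendation is 100 µM with protection from light.

The class should track water temperature and try shorter and longer exposures to find its own viewing limit. Support for this effect is qualitative and comes from a single species. Loss of drug activity is the apparent explanation, but lamp heat remains a possible factor, and the share of embryos that will finish dividing is unknown.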